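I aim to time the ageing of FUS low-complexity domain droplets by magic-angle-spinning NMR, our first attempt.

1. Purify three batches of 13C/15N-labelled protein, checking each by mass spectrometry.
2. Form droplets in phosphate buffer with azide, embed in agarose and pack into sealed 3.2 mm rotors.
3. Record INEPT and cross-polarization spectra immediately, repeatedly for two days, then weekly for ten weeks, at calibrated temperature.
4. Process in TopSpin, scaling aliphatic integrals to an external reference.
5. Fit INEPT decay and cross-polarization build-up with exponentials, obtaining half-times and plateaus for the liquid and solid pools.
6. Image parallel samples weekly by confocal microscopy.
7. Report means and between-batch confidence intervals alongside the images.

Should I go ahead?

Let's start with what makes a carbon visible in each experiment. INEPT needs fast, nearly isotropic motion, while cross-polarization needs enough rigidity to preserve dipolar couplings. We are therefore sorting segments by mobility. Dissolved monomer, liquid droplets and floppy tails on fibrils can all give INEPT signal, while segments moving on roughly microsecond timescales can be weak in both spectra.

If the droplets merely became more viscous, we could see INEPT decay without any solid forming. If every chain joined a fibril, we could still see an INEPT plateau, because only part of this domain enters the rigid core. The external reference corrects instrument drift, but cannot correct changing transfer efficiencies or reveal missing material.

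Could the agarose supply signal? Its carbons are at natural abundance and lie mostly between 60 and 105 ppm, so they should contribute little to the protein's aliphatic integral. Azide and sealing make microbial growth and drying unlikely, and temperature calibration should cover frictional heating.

Which assumption remains untested, then? Our fit requires INEPT to fall, although its efficiency can change independently of the amount of liquid. We would naturally expect ageing to slow everything, and principles take us no further. Limited experimental evidence on these condensates suggests otherwise: INEPT can dip early, then climb and sharpen over weeks despite accumulated solid, even after cross-polarization levels off. Faster tumbling of the remaining mobile chains is the likely cause. This is not seen everywhere, so we must check our own samples, but a decay fit would misdescribe any such rise.

I would keep the ten-week schedule and make two changes. We should replace the exponentials with separate, unconstrained time courses, reported as signals rather than pool sizes. We should also measure INEPT linewidths at every session, to see whether any gain comes with the narrowing expected from faster motion.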